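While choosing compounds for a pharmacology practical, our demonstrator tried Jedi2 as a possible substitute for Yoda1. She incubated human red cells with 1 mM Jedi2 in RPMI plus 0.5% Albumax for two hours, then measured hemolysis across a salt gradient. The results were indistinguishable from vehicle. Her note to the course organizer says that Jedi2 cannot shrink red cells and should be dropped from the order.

The telling detail is that the cells spent only two hours in culture medium. Even 1 µM Yoda1, which dehydrates them within 30 minutes in saline with 2 mM calcium, looks inactive by this assay for roughly 3 hours in RPMI/Albumax. Its effect appears at about 6 hours, probably because low calcium restricts potassium loss. Jedi2 at 1 mM seems similarly slow, though the evidence is slim enough that she should time it herself.

She should run both compounds at 37 °C beside same-donor vehicle, reading hemolysis at 0.5, 3, 6 and 24 hours. A half-hour Yoda1 exposure in the calcium-containing saline will show whether the assay works. From sigmoid fits, she can find the tonicity giving half-maximal lysis. A treated value below vehicle indicates shrinkage, which she should confirm by measuring pellet water per unit dry mass.

The order should wait for those late readings. For an afternoon class, she could treat the cells the day before, or test whether Jedi2 acts quickly enough in saline.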